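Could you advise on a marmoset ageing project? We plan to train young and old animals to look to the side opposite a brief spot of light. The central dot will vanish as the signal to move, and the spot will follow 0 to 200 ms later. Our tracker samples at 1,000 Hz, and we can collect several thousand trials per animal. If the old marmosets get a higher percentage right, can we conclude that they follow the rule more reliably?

That percentage won't tell you, because they could simply be waiting longer. In macaques doing such gap tasks, the light captures gaze about 100 ms after it appears, driving accuracy below chance before a rapid recovery. If marmosets share this pattern, slower animals will skip the bad period and look more reliable. Findings vary among laboratories, so measure the time course in your own colony.

1. For every trial, take the time from light onset to the start of the first eye movement. Keep early guesses, and pilot until these times span 0–300 ms.
2. Score movements within 45° of the goal as right and within 45° of the light as wrong. List other directions apart.
3. Graph right / (right + wrong) against that time, using a sliding 40 ms window per animal.
4. Find where each age group's curve levels off, and compare error rates only there.

The last step matters most. Should either curve still be rising at its end, first try allowing later responses and sampling past 300 ms. Call the old animals more reliable only if their curve settles at a higher level.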